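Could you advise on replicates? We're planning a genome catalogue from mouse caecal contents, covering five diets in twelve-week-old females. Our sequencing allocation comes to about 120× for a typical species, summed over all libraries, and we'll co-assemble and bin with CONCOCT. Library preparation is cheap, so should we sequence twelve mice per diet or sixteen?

With a capped total, you pay for replication in depth. As counts dwindle, random gaps begin to resemble real differences, and methods that approximate counts with bell curves become less dependable.

Your options leave 2× or 1.5× per mouse. There, noise and pseudocounts can warp the log coverages that CONCOCT clusters, so rarer species may enter your catalogue fragmented or mixed together.

For this kind of binner, fewer and deeper samples can give better genomes. Start with two to four mice per diet, making 10–20 libraries at 6–12×, though you may miss organisms found in only occasional animals. Labs report mixed results, so first simulate your 120× across 5, 10, 20, 40 and 80 samples, and let CONCOCT's precision and recall settle the number. After co-assembly, map each mouse separately, since merging the coverage discards the contrasts that distinguish genomes.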